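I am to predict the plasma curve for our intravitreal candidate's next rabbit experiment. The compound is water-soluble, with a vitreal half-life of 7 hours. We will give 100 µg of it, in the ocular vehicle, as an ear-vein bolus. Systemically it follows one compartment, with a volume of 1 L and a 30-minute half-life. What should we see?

An eye drug and a plasma forecast make me ask whether I am equating leaving one site with reaching the next. A stopover between them would postpone and flatten the peak. That probably explains why some intravitreal doses peak in plasma only after 10–24 hours, although reports conflict and each drug given that way needs its timing checked.

But that delay requires the drug to start in the eye. This dose goes into a vein, so it has no ocular tissue to cross, and the vitreal half-life is irrelevant.

I will use ordinary exponential decay. Dose over volume gives 100 ng/mL just after mixing, and I expect 50 ng/mL at 30 minutes, 25 at one hour and about 6 at two hours.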